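A processing step often has a best intensity, beyond which it delivers less of what is wanted.

To detect scarce malaria parasites, dried blood is lysed in hot guanidine to release DNA. Extending this from an hour to overnight can erase the parasite signal while improving the human control. The loss is unexplained.

Lung organoids pushed toward a gas-exchanging cell type, with a drug and withdrawal of growth signals, show strong markers. Yet they can become unhealthy and hard to separate into live cells, also for unknown reasons. Each case offers a reassuring sign while the useful yield falls.

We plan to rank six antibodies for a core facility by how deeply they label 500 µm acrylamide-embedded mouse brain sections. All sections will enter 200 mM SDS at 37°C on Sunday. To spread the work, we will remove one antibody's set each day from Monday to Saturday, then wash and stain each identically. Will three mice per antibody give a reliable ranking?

This schedule gives some samples far more processing than others, so it may carry them past the optimum while they still look good.

- Time in SDS corresponds to prolonged lysis or forced differentiation.
- Transparency corresponds to the human control or the strong markers.
- Deep labeling corresponds to parasite DNA or live cells.

Antibodies tested late could be unfairly rejected, and extra mice would only repeat the bias.

In these sections, labeling may peak after one to two days and already reach less far by three, probably through epitope damage. Because labs get mixed results and targets differ, check every antibody at one, two and three days, using the same three mice. Spread the work by storing cleared, washed sections in PBS with azide at 4°C. Stain for 18–24 hours, hold imaging settings constant for each antibody, and compare brightness and half-maximum depth. Rank each antibody at its own best clearing time.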